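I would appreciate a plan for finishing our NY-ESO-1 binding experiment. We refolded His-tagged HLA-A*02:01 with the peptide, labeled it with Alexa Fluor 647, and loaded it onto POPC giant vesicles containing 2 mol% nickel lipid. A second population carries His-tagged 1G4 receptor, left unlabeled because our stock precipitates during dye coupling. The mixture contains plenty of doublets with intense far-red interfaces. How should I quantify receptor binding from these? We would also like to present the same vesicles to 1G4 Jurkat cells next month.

Some of those doublets may contain no receptor. Refolded, dye-labeled class I complexes can hold Ni-NTA vesicles together and concentrate between them, although many other tagged proteins do not. Pooling your interfaces could therefore exaggerate 1G4 binding. The first step below matters most.

1. Establish what each protein does alone, and repeat this for every new refold. Keep the loading identical to that in your mixture. If you are still choosing it, try 1.25–2.5 pmol per roughly 1.6 µg lipid in 200 µl, with a 30-minute incubation.
2. Alongside, run CD2 vesicles by themselves, which should show no enrichment, and with CD58 vesicles, which should give enriched interfaces.
3. For every doublet, take background-corrected means and compute R = I(contact) / [I(free A) + I(free B)], where A and B are the two vesicles. Mere overlap gives 1. If HLA alone exceeds that while a membrane dye remains close to 1, you have self-binding. Base your comparison on means from three or more preparations.
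4. Put a lipid dye in the 1G4 vesicles so that you can identify them positively. Report HLA–1G4 doublets apart from HLA–HLA doublets, with the receptor-free baseline beside them.
5. Photograph the vesicles before adding Jurkat cells, so that old patches are not credited to a cell. Dilute the suspension if you want uniform coats. Normalize each cell interface to the free membrane of that single vesicle, avoiding its junctions with neighbors.
6. Confirm recognition with a lower-affinity peptide on the same allele, looking for less enrichment and less ZAP70 recruitment. A self-binding batch can still pass this test, so do not throw it out on that ground alone.

Support for this effect is limited to one laboratory, and it is unclear whether native HLA does the same. If you need to know the cause, vary the coating density and compare your stock with freshly gel-filtered and largely unlabeled material.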